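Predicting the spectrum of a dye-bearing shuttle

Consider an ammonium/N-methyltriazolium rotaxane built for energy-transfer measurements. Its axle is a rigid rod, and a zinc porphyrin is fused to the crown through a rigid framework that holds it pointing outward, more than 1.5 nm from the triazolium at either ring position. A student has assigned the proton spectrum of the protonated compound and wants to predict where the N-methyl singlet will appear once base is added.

A hasty prediction based on the word "porphyrin" would get the sign wrong. A downfield change of about 0.6 ppm is expected with flexibly tethered porphyrins, probably because they fold against the vacant triazolium in the dication and lose that shielding contact on switching. Here the rigid framework prevents contact in both states. Predict the ordinary upfield change, caused by shielding from the arriving crown. Confirm the ring's arrival as usual, by checking that the triazolium C–H moves roughly 1.5 ppm downfield.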